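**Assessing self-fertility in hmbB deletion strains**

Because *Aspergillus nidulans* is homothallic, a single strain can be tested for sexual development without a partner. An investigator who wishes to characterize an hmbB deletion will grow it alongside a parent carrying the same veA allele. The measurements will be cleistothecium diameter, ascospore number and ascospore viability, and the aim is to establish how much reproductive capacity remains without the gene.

The answer depends on agar depth and plate closure. Wild type fruits with or without tape, whereas the mutant forms only barren or small, spore-poor cleistothecia on standard plates. Such cultures can understate attainable diameter by a factor of about two and spore content by a factor of ten or more.

Both strains should therefore be selfed on 40–45 mL of complete medium per 9 cm dish, with lids unsealed throughout incubation at 37 °C in darkness. Colonies need free edges, since the few normal-sized mutant cleistothecia arise at the perimeter. These are scored separately from the miniature ones. The response occurs in both veA+ and veA1 backgrounds. It has not been settled whether depth acts through oxygen restriction or through water and nutrient supply.

Viability remains poor, and in the veA+ mutant it is lost by six weeks. Two to four weeks is a reasonable, if provisional, harvest window. Plate thousands of counted spores, pooling cleistothecia where necessary, and state the agar volume, closure, age and sampling position with every result.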